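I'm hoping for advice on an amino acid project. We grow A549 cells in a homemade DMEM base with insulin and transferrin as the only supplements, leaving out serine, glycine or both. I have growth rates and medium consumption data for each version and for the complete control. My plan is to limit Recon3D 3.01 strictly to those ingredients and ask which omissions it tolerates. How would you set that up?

Fix lipid synthesis first, or even your control will not grow. The model has no route to its Rtotal acyl placeholders and normally obtains them through a triglyceride sink, which your medium cannot justify.

Keep sinks and demands shut. Add a reversible cytosolic reaction turning one each of stearoyl-, oleoyl-, palmitoyl- and octadecadienoyl-CoA into four Rtotal-CoA, an assumed ratio. Make that product interconvertible with Rtotal2-CoA and Rtotal3-CoA. Confirm that all donors are producible, since linoleate will not be. Start the omissions once the control grows and closing all uptake leaves no ATP or carbon production.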